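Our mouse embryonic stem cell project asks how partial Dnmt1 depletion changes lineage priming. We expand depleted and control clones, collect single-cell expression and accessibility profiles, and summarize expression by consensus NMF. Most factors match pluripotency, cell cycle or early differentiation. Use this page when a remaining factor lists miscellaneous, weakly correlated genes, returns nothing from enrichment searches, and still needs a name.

Such a factor may collect cells that each express a different handful of normally silent genes. Enrichment cannot distinguish that from residual noise. Evidence for this behavior comes from one chromatin regulator in pancreatic cancer lines, so establish it afresh here, above all through step 5.

1. Fit all clones jointly and normalize usage to one per cell. Ask whether depletion raises the factor and whether baseline identity lies elsewhere, so that you do not mistake background for a response.

2. Measure resemblance, which usage alone cannot show. For every factor, use its 20 leading genes and the highest 5% of cells with nonzero usage. Sample up to 100 cells 200 times for median pairwise cell-cell and gene-gene Pearson correlations. Compare with a coherent program.

3. Repeat the gene-gene measurement across equally sampled usage bins, because variability remains incoherent at peak usage.

4. Measure clone spread as median distance to the centroid in 30 principal components, requiring 20 cells for stability. Calculate its Spearman correlation with median usage.

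5. Find out what chance produces. Independently permute 1,500 variable genes plus the factor's top 50 across cells, and refit at unchanged rank, 30 times. Obtain each null factor's cell similarity and correlation with the real spread. Calculate P = (1 + null values at least as extreme)/(1 + null factors), using the lower tail for similarity and the upper for correlation.

6. Consult a second assay by correlating each factor's clone-level usage with median ATAC peak entropy across cells, restricted to well-detected regulatory peaks. Look for a positive relationship particular to this factor.

7. Confirm associations after depth matching and among depleted clones alone, because shallow libraries also look dissimilar.

8. Check another stem cell line for the same behavior, since gene overlap can miss replication.

9. When results agree, record a signature-poor axis of transcriptional variability with no shared state. Record quality-linked factors as technical and the rest as unresolved.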